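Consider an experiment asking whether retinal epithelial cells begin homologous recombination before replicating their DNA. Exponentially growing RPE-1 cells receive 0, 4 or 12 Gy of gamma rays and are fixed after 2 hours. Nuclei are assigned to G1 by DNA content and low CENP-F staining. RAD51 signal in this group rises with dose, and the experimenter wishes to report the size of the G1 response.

Add a parallel culture that cannot divide between irradiation and fixation. The G2 checkpoint is leaky, so cells damaged in G2 or mitosis can yield pairs of focus-bearing G1 daughters. Phase markers and brief EdU labeling cannot distinguish them from cells damaged in G1, and dose dependence does not exclude them.

Treat sham and irradiated cultures with vehicle or nocodazole, beginning 1 hour before exposure and continuing through any medium change until fixation. Titrate from 50 ng/mL to the lowest concentration at which shams accumulate mitoses without anaphases or telophases. Keep EdU present, and reject labeled, mitotic and 4N cells. Count about 200 G1 nuclei per condition in each of three experiments, then calculate irradiated minus sham separately for drug and vehicle.

A response that survives the block supports recruitment in G1, though not completed recombination. One that disappears was probably carried through division, provided S/G2 cells still form foci in nocodazole. Evidence for such carry-over is narrow and indirect, so let this comparison decide for each cell line.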